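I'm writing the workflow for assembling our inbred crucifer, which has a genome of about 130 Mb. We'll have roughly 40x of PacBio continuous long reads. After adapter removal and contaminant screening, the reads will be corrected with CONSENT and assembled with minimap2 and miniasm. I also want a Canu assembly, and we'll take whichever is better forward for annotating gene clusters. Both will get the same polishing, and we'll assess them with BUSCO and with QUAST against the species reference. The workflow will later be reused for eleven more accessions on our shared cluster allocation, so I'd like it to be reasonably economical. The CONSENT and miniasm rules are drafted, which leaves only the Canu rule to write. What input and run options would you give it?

Correction is usually Canu's most expensive stage, so reusing the CONSENT reads is tempting with twelve accessions to assemble. The difficulty is your gene clusters. Reads from similar tandem copies align to one another, and correction can replace the bases that distinguish one copy with the majority sequence. Canu's own correction can do this too, but it filters overlaps to favour reads from the same copy. If both assemblers receive CONSENT's output, any differences erased there are lost to both, and polishing is unlikely to restore a collapsed gene. BUSCO would barely notice, and QUAST could not easily distinguish a collapse from real variation between accessions.

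It also matters which reads reach the assembly stage. By default, Canu corrects only enough of the longest reads to give 40x. Plant preparations contain chloroplast and mitochondrial DNA, which may pass your contaminant screen and use up part of that allowance. If your 40x is total yield, the cap will hardly act, although nuclear depth will be somewhat lower than you think. For an accession with higher yield and plenty of chloroplast DNA, it could discard useful nuclear reads. Raising it modestly costs almost nothing at your present depth.

Separating haplotypes shouldn't be a concern in an inbred line, so you don't need the settings for heterozygous genomes. Canu also adjusts correction sensitivity to coverage, and its default error rate suits continuous long reads at about this depth. Loosening that would mostly add run time.

I would give Canu the adapter-trimmed, screened, uncorrected reads and let it correct, trim and assemble them. In a current version, that is `canu -p ACCESSION -d canu/ACCESSION genomeSize=130m corOutCoverage=60 useGrid=false maxThreads=32 maxMemory=128g -pacbio screened.fastq.gz`, with threads and memory matched to the rule's request. Disabling grid submission keeps Canu inside the job your workflow manager is tracking. I'm fairly confident that independent correction is worth its cost for a genome this small.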